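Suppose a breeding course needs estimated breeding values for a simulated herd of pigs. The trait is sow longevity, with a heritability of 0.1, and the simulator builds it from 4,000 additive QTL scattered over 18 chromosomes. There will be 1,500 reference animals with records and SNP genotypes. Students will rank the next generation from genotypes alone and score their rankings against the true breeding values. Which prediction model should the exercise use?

Use GBLUP. In simulated pig populations, the ranking of prediction models depends mostly on how many loci control the trait. With about 50 additive QTL, a tuned random forest is more accurate than GBLUP, particularly when records are few and heritability is low. That lead has vanished by 100 QTL, and the forest keeps losing ground as the count rises into the thousands, while GBLUP holds nearly steady.

This trait has 4,000 QTL. The modest reference set and weak heritability therefore give no reason to tune a forest, and the standard analysis applies.

Code the genotypes as 0, 1 or 2, and subtract twice the allele frequency p from each marker to form the matrix Z. Calculate the genomic relationship matrix as G = ZZ′ / [2Σp(1 − p)], including both reference animals and candidates. Fit a mixed model in which breeding values have covariance proportional to G. Have the students rank the candidates on these GBLUP solutions and report their correlation with the true values.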